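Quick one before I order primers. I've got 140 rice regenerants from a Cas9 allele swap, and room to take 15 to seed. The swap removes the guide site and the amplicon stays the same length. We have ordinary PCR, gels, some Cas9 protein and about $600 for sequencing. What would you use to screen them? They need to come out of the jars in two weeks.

I'd use allele-specific PCR, rank the positives by Cas9 digestion, then Sanger sequence. Digestion alone can't distinguish your swap from ordinary indels, since both resist cutting.

1. Order one primer ending on the swapped bases and two genomic primers outside the homology arms, checking that neither binds anywhere in your construct.
2. Screen all 140 with the swap primer and the opposing outside primer, keeping oversized bands too. Include an amplification control, plus wild-type DNA spiked with donor to reveal artefacts.
3. Amplify positives with both outside primers and digest alongside wild type, which must cut completely. Put fully resistant plants first, then half-cut ones, since losing both sites may mark strong, early cutting and better odds of inheritance.
4. Sequence up to 30 across the swap, typically $5 to $10 per read, and let this overrule the digest.
5. Keep the 15 with the strongest swap signal, favouring independent calli, and confirm both junctions with the remaining money.

If the swap creates a restriction site, digest the spanning amplicon with that enzyme as your first screen instead. Should sequencing run late, pot up all positives and cull afterwards.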